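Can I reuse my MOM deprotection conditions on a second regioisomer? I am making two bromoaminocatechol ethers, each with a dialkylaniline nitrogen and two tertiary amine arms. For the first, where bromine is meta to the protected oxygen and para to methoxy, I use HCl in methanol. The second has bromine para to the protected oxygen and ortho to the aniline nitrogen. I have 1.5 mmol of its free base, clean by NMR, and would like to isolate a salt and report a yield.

I would switch to HBr for this isomer. Conditions that suit the first tell you little about the second, because its brominated carbon will be activated by both a para hydroxyl and an ortho amino group.

That carbon can probably be protonated, after which halide removes the bromine: ArBr + HX ⇌ ArH + BrX. In HCl, this produces debrominated material and a chlorinating mixture, and you can end up with an aryl chloride that is difficult to separate. In HBr, it produces Br₂, which can convert the debrominated arene back into your product. Changing the counterion therefore comes before adjusting time or temperature.

The explanation is unproven and the supporting experience is limited to one compound, so run a small portion first. These amounts are for the full 1.5 mmol.

1. Dissolve the free base in 15 mL of dry methanol and cool it to −60 °C. Exclude chloride salts, and do not add an electron-rich scavenger, which could consume bromine permanently.
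2. In a fume hood, slowly add 0.45 mL of acetyl bromide. It reacts exothermically with methanol to supply about 4 equivalents of HBr, which should cover your three basic nitrogens.
3. Keep the mixture cold for 30 minutes, then give it about 12 hours at room temperature and confirm that the MOM ether is gone.
4. Remove the volatiles under vacuum. The residue is the hydrobromide and needs no aqueous workup.
5. Examine the crude salt by LC-MS. The product has a 1:1 isotope pair. Counting down from its ⁷⁹Br ion, the chloride would be 44 units lower with a 3:1 pair, and the debrominated compound would be 78 lower with no halogen pattern. NMR splitting will not distinguish chloride from bromide.
6. Obtain elemental or halide analysis before reporting the yield. Your aniline can take a proton too, so you may well have a trihydrobromide.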